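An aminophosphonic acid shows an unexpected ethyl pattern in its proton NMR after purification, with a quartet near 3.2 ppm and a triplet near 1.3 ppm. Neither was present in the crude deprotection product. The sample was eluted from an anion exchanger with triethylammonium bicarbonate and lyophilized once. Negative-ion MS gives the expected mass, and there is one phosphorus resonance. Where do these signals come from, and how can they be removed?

The signals are from triethylammonium, left by the buffer as the counterion of your phosphonate. Lyophilization removes excess bicarbonate buffer but not the bound cation, which negative-ion MS does not show. An ethyl ester would instead give a phosphorus-coupled CH2 near 4 ppm.

Integrate the triplet (9H per equivalent) against a product signal. About one equivalent suggests the salt, while several indicate leftover buffer too. Choose the cleanup according to the form you need:

1. For the sodium salt, which is usually easiest, pass an aqueous solution through well-washed Dowex 50WX8 in the sodium form. Use about 10 mL of wet resin per mmol, elute with three to five bed volumes of water, and lyophilize.
2. For the zwitterion, use the same resin in the hydrogen form. Many aminophosphonic acids elute slowly with water, so follow the fractions by ninhydrin or phosphorus NMR. If yours sticks, elute with 1 to 2 M ammonia. This also releases triethylamine, so evaporate repeatedly from water and expect some ammonium salt.
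3. To remove only excess buffer, lyophilize from water two or three more times, until the integral stops falling.

The salt is often fine for further synthesis if you include the counterion in the formula weight. Exchange it before biological testing, especially electrophysiology, since triethylammonium can affect ion channels.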